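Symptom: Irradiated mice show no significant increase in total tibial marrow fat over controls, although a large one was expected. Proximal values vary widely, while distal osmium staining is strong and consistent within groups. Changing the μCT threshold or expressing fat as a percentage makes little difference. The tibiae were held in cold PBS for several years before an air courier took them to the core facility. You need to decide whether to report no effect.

Possible cause: Some proximal cortices have ruptured and let marrow out. This can erase a large effect while distal staining stays normal. Percentages fail too, because the vacated cavity still counts as marrow volume.

Check: Reopen every scan blind to treatment, without interpolated contours, and adjust the contrast until the cortex shows. Classify a bone as ruptured when cross-sections reveal a split wall with lost or escaping marrow. A thin vascular canal or scant stain is insufficient. Count ruptures by group, sex and handling. Within each sex and treatment, see whether ruptured bones read lower proximally and in total but match intact bones distally.

Fix: Repeat the proximal and total tests using intact bones alone. Retain undamaged distal regions if they match, display ruptured bones separately and give numbers per region. Do not scale up the low values, as no factor is established. A group with nothing intact provides only lower bounds and cannot support "no effect".

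Prevention: Storage and flight are suspected on limited evidence, so stain promptly and image before dispatch.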